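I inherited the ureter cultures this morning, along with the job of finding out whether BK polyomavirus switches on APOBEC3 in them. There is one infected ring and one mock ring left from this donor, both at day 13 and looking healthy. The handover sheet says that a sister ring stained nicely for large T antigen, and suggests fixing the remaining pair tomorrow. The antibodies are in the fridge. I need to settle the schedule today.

APOBEC3 shows up in this tissue when infected cells are dying and being extruded, well after viral antigen appears. Tomorrow I could find virus everywhere and nearly no response, so I will hold both rings until about day 21. Shedding should still leave plenty of infected cells. I will co-stain several levels and score the virus-negative cells around extrusion sites separately against mock, since most signal should be there. The date has only modest support, so I won't trust a blank result without visible extrusion and a working positive control.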